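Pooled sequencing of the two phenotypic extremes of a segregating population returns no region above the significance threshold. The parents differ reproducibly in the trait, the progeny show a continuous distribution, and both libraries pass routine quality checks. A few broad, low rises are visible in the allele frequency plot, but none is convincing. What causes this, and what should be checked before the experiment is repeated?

The likeliest cause is insufficient power: the trait is controlled by several small loci whose effects are lost in sampling noise. Continuous variation and broad, low rises fit this, although noise alone also produces such rises because neighbouring markers are linked.

Check these, starting with the existing data:

- Pools may be too small or coverage too low. Whichever is smaller, chromosomes sampled or reads per window, limits precision, so more sequencing cannot rescue a pool of twenty individuals.
- The extremes may be mostly environmental. Retest selected individuals or their offspring. If the tails converge, use replicated measurements and correct for batch, position or size.
- Pooling may be uneven or mixed. Review the records, genotype retained individuals, and rebuild pools from equal amounts of fluorometrically measured DNA.
- The analysis may hide the signal. Use confirmed parental variants, exclude repeats, and simulate thresholds for the actual cross and pool sizes.

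The most direct test of the rises is to genotype a marker under each in independent, phenotyped progeny. An association justifies scaling up.

For the repeat, aim for at least 500 progeny, take 10 to 20% per tail, and sequence to 50 to 100x, ideally with replicate pools. If single individuals cannot be scored reliably, switch to replicated inbred lines and conventional QTL mapping.

If peaks stay weak despite adequate power, linked alleles with opposing effects may be cancelling each other. In yeast, two extra rounds of unselected intercrossing can help separate them. This does not always help, so compare the result with the original population.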